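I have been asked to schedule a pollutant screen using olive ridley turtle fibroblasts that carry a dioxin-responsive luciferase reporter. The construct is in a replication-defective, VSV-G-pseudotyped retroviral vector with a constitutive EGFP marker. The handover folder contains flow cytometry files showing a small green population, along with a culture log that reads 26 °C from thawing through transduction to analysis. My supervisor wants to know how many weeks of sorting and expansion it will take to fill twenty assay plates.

A small green population is what comes of asking a mammalian retroviral vector to work at a turtle cell's growth temperature. If I extrapolate from these files, I will build avoidable weeks of expansion into the schedule and age the cells as well.

I should redo the delivery first, under level 2 containment. I will put vector and polybrene on cultures that are about 40% confluent and give them sixteen hours at 37 °C. Next morning they get fresh medium and go home to 26 °C, where all the expansion happens. I will read EGFP on days three and six.

I might get around a third positive, but support for that figure is slim, and I cannot assume ridley cells take the heat well. Matched replicate wells at 26, 30 and 37 °C will tell me, alongside vector-free wells with and without polybrene.

Expansion time is then the doubling time multiplied by log₂(cells needed ÷ viable positives sorted). Every twofold gain at infection saves one slow doubling. I will give a date once I see the green cells dividing.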